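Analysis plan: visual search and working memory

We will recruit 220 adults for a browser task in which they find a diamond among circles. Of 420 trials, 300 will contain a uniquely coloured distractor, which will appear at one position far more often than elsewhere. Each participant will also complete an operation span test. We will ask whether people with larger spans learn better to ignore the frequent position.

Suppression (S) will be rare-location minus frequent-location response time, and capture (C) will be rare-location minus distractor-absent response time. Mean S will test group learning. Individual S scores are unreliable in this task, so simply correlating them with span (Y) could produce an empty null or a result carried by a few participants.

We will therefore first estimate the reliability of S, C and Y from 5,000 random splits, corrected with 2r/(1+r). We will report it with and without bivariate outliers, flagged by the minimum covariance determinant on odd-trial and even-trial scores. We expect their removal to cost S about two thirds of its reliability. The ceiling on the expected correlation is √(reliability of S × reliability of Y).

Because S and C share a mean and correlate around .6 when taken from the same trials, adjustment will use scores from disjoint halves of the rare-location trials:

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

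If the ceiling is too low for 220 participants to detect, we will defer the span hypothesis and improve the measure. Otherwise, we will report both raw and partial correlations.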